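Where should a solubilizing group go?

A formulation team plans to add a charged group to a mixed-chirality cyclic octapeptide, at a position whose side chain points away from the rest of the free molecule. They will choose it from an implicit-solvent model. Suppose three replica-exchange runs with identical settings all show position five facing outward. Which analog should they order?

**1. Do the three runs justify position five?**

No. Side-chain direction depends on the backbone fold. Implicit-solvent repeats on small cyclic peptides match more closely than different protocols do, and can match on a non-native fold that exposes the wrong residue.

**2. What should the team compute?**

They should cross two samplers with two force fields. Replica exchange uses Amber96/OBC and Amber14SB/OBC, each with eight 1 μs replicas over 300–455.5 K, swapping every 1 ps. Simulated tempering uses Amber96/OBC and Amber14SB/GBN2, each for 10 μs at eight temperatures over 300–500 K, exchanging every 6 ps. They then drop the first 10%, pool equal counts of 300 K frames, align them, and run HDBSCAN on backbone principal components capturing 80% of the variance.

**3. Which structure should decide the order, and why?**

The largest cluster's centroid should decide it. Pooling thins out wrong folds peculiar to one protocol, leaving a near-native answer for most peptides. The team should order the analog modified at a position facing outward in that centroid.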